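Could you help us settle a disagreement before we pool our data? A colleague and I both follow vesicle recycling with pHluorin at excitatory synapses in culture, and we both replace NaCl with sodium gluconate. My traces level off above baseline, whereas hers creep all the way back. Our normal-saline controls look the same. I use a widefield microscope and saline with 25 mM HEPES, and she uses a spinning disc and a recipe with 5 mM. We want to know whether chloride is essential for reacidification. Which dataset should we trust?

Both may be right, and I would suspect the HEPES before the microscopes. Vesicles capture it as they reform. When chloride is scarce, they seem able to pump in only so many protons, and a heavier buffer load leaves them less acidic. Your matching controls cannot exclude this, since normal saline hides the sensitivity. The explanation is still tentative, but it is easy to check.

1. Keep the datasets separate, and run both recipes on one microscope with sister cultures. See whether the plateau follows the HEPES.
2. At each HEPES level, include a chloride control and sodium methanesulfonate, which does not buffer in this range. I expect full recovery in methanesulfonate even at 25 mM.
3. Set baseline to zero and the last stimulus frame to one. Let the fitted exponential find its own final level.
4. In every solution, quench surface fluorescence with pH 5.25 MES directly after the train. Fit the fading internal signal at about five frames per second, which separates acidification from retrieval.

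If both substitutes slow that decay at both buffer levels, your shared conclusion is that chloride makes acidification faster. The incomplete recovery should be described as depending on buffer.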